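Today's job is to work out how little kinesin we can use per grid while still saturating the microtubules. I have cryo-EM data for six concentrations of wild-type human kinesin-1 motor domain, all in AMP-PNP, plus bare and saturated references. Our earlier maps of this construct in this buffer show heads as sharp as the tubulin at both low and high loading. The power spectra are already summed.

The 80 Å layer line grows as heads fill sites one tubulin dimer apart, and it fades if those heads wobble. That makes it misleading when a mutation or nucleotide change loosens the bound pose. Here I have one construct in one nucleotide, and our maps show rigid binding across loadings, so the line will follow occupancy.

I will use it as usual, taking the square root of background-subtracted intensity relative to the saturated reference as approximate coverage. Then I will choose the lowest concentration on the plateau.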